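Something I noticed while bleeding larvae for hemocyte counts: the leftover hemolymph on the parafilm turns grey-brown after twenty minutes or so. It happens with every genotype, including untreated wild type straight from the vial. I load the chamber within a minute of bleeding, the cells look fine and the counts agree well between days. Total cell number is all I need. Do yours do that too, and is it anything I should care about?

That's normal, and you can carry on as you are. Healthy larval hemolymph darkens on the bench because bleeding activates phenoloxidase, largely released from crystal cells, which makes melanin. It's the same reaction that turns a wound scab black, and it needs no infection.

It would only affect total counts if the drop sat long enough for cells to clump or stick to the parafilm. You load within a minute and your counts agree, so there's no need to add an inhibitor. Just use a fresh spot of parafilm for each bleed.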